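Can a correction make a measurement worse? Chemists divide each compound's signal by that of an added standard. In carbon dioxide-based chromatography, a standard that leaves the column early can register erratically, probably because the detector's spray sputters, and every corrected value inherits the noise. A ratio is only as dependable as its denominator.

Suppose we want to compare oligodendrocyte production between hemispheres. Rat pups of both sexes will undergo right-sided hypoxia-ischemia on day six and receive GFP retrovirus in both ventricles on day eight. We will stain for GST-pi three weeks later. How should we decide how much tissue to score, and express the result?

Dividing by all GFP cells would again rely on an unexamined reference.

| Chromatography | Lineage tracing |
|---|---|
| Compound signal | Labelled oligodendrocytes |
| Standard signal | All labelled cells |
| Random fluctuation | Systematic fall |

Because our reference falls, percentages will understate an oligodendrocyte loss, and replication won't help.

The fall is a fact to learn: this injection labels fewer cells on the injured side, probably because infectable progenitors are depleted despite stem cell expansion. Estimate yield from a pilot 48 hours after injection, taking R as injured over contralateral counts, and score about 1/R times as much injured tissue. Remeasure R in the scored region at the endpoint, then report both the fractions and the count ratio, R × (injured fraction / contralateral fraction).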